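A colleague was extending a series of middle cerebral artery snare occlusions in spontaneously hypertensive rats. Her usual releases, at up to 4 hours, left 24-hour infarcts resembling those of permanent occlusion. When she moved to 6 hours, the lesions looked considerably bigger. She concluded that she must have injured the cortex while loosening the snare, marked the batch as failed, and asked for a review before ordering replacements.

Keep the batch. Rejecting it assumes that an artery left shut produces the largest possible infarct. In this model, reopening at 6 hours can make the lesion about half as large again. The flat stretch at earlier times shows only that returning blood no longer helps, and it gives no warning of harm that starts later.

Recalculate each volume by subtracting surviving ipsilateral area from contralateral hemisphere area, multiplying by slice thickness and summing. A real overshoot can survive this correction. Then divide contralateral by ipsilateral hemisphere size, and inspect shams given the same handling. A lower ratio in the late group, with clean shams, fits injury from reflow. Damaged shams would point toward technique. Check also that anesthesia, feeding and pre-release glucose were comparable.

Because laboratories disagree about this effect, confirm it with concurrent permanent and 6-hour groups, verifying reflow by eye. Any later drug test needs vehicle controls reopened at the same hour. Describe the finding as a 24-hour difference, which may include edema and need not mean more permanent loss.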